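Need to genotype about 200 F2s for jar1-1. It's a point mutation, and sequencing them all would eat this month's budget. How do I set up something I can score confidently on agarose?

Use a CAPS or dCAPS marker, which needs only PCR and a digest. First sequence the region from both parents to confirm the change, then put about 30 bases either side, for both alleles, into dCAPS Finder. Use a natural restriction site difference if a cheap enzyme recognises it. Otherwise, choose a mismatched primer that creates a site in one allele.

For dCAPS, aim for a 120 to 160 bp product with a 30 to 35 base mismatched primer, so cutting gives an obvious shift. Run 35 cycles, digest 5 µl in 20 µl with 3 to 5 units for three hours, and separate on 3% agarose. Heterozygotes show both bands, often with the uncut one stronger.

Partial digestion is the main trap, because it mimics a heterozygote. If you want homozygous mutants, design it so the mutant allele cuts, since a poor digest then can't give a false mutant. Test both parents, an F1 or mixed parental DNA, and water before scaling up, and include them on every plate.

If no enzyme suits, use allele-specific PCR with an internal control band. If you only need the homozygotes, you could also pick long-rooted seedlings on 10 to 25 µM methyl jasmonate, beside both parents, and genotype just those fifty or so. Sequence the few you keep.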